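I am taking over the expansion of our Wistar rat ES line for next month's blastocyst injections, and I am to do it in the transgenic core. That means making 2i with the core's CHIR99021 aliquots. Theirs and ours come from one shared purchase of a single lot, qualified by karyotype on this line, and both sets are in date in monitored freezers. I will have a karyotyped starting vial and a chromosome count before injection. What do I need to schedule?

My first thought is whether using someone else's CHIR99021 counts as changing source. That would matter, because a different product can leave half or more of rat ES cells aneuploid in as few as three passages, with an equally good label and normal-looking growth. In that case I would hold the cells in our proven inhibitor and karyotype a vial split between the two before committing.

But the core's tubes hold the same lot as ours, properly stored and already qualified on this very line. Only the freezer differs. Both halves of a comparison would receive the same material, so I have no reason to spend a vial and an extra week on one. Routine karyotyping covers this job.

1. I will copy the supplier and lot into the culture record and set aside enough aliquots to last through injection.
2. I will thaw the starting vial into our normal 2i, with 3 µM CHIR99021 and 0.5 µM PD0325901, leaving the remaining early stock frozen.
3. I will passage every 48 hours and keep the expansion as short as the required cell numbers allow.
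4. I will prepare the usual metaphase spreads early enough to read them before injection day, and file the counts with the lot details.
5. I will judge the culture against our existing euploidy threshold. A few abnormal spreads won't surprise me, since about a sixth to a third of cells are aneuploid even in a good product.
6. If the culture falls short, I will check the spreads, the stock and the other reagents, and use an earlier vial or a subclone if the cells themselves are the trouble.

I will book the normal karyotyping slot, request the injection date, and start the expansion with the core's aliquots.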